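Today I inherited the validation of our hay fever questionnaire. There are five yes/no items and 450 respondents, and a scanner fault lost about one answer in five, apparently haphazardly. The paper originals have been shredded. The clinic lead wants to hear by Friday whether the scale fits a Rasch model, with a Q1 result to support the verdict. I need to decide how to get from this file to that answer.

I should fit only the surviving answers, by marginal maximum likelihood, and test that fit. Restoring each lost answer to its likeliest value is tempting, but everyone above an item's difficulty would get yes and everyone below would get no. A refitted smooth curve cannot match that jump, so I could easily reject a true model, however haphazard the fault was.

Should I need replacements, I will toss a coin weighted by the Rasch probability, for respondents with three or more answers. Either route should keep false alarms much nearer 5%. Evidence is limited, so I will confirm that by simulation.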